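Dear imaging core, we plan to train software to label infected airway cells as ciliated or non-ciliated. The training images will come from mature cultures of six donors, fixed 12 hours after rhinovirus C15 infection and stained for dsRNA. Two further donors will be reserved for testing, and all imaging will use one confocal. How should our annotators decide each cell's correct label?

Overfitting is what most people would ask about, but your reserved donors give you a fair test for it.

My concern is that the reference labels will be assigned to cells already under attack. Stressed cells often stop displaying their identifying features, so the most changed ones get excluded or renamed. Some mouse microglia that develop without the actin regulator Arp2/3, for instance, lose much of their identifying marker CD11b, for unknown reasons, and conventional selection risks discarding them.

Your annotators would naturally look for cilia. If infection removes that cue, the software will learn to call damaged ciliated cells non-ciliated, and will still score well against test labels containing the same mistake.

By 12 hours, rhinovirus C can disperse the apical acetylated α-tubulin tuft while the lineage transcription factor FOXJ1 persists. Stain both, with nuclei, and collect full-depth stacks at steps of 1 µm or less. Have annotators label FOXJ1-positive cells ciliated, and enter tubulin in a separate column as apical, dispersed or absent. Include but flag clearly tufted cells without FOXJ1.

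Results vary among labs, so check before annotating in bulk. If infection is removing tufts, tuftless FOXJ1-positive cells should be commoner among infected cells than among uninfected neighbours or in donor-matched mocks.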